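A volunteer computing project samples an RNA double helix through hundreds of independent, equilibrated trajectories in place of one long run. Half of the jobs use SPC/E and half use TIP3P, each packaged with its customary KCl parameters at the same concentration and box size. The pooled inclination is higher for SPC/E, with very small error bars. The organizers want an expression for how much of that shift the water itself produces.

Each job's inclination arises from both its water and its ions. Write I(w,p) = c + Ww + Pp, coding water w and ion set p as 1 for SPC/E and 0 for TIP3P. Existing jobs give only I(1,1) − I(0,0) = W + P, however many run. Add crossed controls to obtain P = [I(1,1) − I(1,0) + I(0,1) − I(0,0)]/2, then subtract for W. Limited evidence suggests P dominates, because SPC/E's potassium binds phosphates and the major groove more at equal concentration. Verify this by counting cations within about 3.5 Å of RNA in all four combinations.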